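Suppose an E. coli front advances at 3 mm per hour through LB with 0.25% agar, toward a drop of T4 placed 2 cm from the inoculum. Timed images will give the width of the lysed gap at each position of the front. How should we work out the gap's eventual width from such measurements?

The usual first move is to extend the straight edges, giving width w = 2d tan(θ/2) at distance d from the apex of a sector with angle θ. But the edges typically curve inward and rejoin, leaving a narrow traveling infection, and this can take about 30 hours.

A front with speed v and available path L is observable for L/v. Starting centrally in a 9-cm dish gives 45/3, or 15 hours. Watching for 48 hours requires 3 × 48, or 144 mm. Therefore, start near a corner of a 24-cm plate and measure the late width directly.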